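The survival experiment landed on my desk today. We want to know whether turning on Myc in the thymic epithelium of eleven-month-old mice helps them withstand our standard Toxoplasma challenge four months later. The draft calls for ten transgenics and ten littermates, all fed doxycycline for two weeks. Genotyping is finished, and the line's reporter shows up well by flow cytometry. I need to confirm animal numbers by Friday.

Ten transgenics would give me only three or four regrown thymi, and the remaining mice would dilute any survival benefit. The reporter won't help, since it is expressed equally without regrowth. For ten responders I need about 30 induced, or 38 for 90% assurance. That rate is uncertain, so I'll pilot it.

I'll calibrate ultrasound volume against thymic cell counts in spare mice, fix a cutoff, and classify everyone before challenge, because infection shrinks the thymus within days. Then I'll analyze enlarged, unenlarged and control mice separately, reporting the pooled comparison too.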